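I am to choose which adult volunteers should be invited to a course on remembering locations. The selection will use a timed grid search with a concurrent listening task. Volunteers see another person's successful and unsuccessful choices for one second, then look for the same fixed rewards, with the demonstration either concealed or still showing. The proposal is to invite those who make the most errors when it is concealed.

Many of these errors arise because, with the demonstration concealed, around one adult in seven habitually reproduces it whole, failures too. That ranking could therefore send people who remembered every location to a course on remembering locations. Before ranking, I'll mark anyone who makes an exact copy on 50% or more of trials containing a miss, and compare conditions. They may have adopted another aim, or may struggle to retain outcomes. I'll keep them in the totals, list them separately, and assess them further before deciding on their invitations.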